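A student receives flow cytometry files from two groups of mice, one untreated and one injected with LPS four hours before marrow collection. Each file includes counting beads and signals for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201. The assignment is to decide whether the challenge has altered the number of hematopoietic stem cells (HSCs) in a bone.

1. Most people would first replace Sca-1 with CD201, fearing that inflammation induces Sca-1. Why does that mislead here?

CD201 is itself strongly downregulated at four hours. Suppose the share of HSCs expressing it fell to a third of the control value. The student would conclude that two thirds had vanished even if all remained.

2. What should the student count instead?

The student should count viable, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ events using shared boundaries. Multiplying by beads added per bead detected, then dividing by the proportion of marrow stained, gives HSCs per bone. CD201 belongs in a separate readout within this population.

3. What would suggest marker loss, and how far can that conclusion go?

CD201⁺ cells would decline and CD201⁻ cells would rise while the total held. This describes phenotype, and function requires transplantation. Stable totals have limited backing, only for C57BL/6 mice four hours after 35 μg intraperitoneally. The student should inspect Sca-1 and c-Kit overlays, and other regimens need a pilot time course.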